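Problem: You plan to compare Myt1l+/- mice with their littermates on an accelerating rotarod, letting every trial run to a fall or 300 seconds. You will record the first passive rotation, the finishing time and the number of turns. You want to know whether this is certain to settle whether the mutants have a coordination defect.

Explanation: It will show when the groups diverge, but cannot tell you why. It catches a late gap that stopping at the first rotation would miss and that fall times alone would leave unlocated. However, low muscle tone, extra weight or poor balance after a turn could each produce that gap.

Action: Keep the plan and compare genotypes at both times. If they separate late, compare same-sex mice of similar weight, and suspect weight if the gap disappears. If it remains, test grip and beam walking before making a diagnosis.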